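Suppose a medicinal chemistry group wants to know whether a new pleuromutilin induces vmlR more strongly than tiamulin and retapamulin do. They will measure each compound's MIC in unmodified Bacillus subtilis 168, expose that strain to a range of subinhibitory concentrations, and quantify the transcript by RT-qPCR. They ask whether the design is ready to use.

Proceed as designed, setting the doses from the MICs measured in strain 168.

Question 1. When would an induction experiment like this need extra strain validation?

It would if expression were read through a tag on the resistance protein. VmlR bearing a C-terminal His6 protects normally against tiamulin, but the retapamulin MIC is around eightfold lower. Such a reporter needs comparing with parent and knockout on each compound, followed by a transcript comparison with the parent wherever it is partly impaired.

Question 2. Does that concern reach this group's experiment?

It does not. RT-qPCR reads the native transcript in unmodified cells, so no tag is present to change resistance. The MICs and the expression measurements also come from the very same strain.

Question 3. How should they compare the compounds?

They should treat independent cultures for equal times, monitor growth, and include solvent and no-reverse-transcriptase controls. After normalising vmlR to stable reference transcripts, they should plot fold induction against dose and rank the three compounds from those curves.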